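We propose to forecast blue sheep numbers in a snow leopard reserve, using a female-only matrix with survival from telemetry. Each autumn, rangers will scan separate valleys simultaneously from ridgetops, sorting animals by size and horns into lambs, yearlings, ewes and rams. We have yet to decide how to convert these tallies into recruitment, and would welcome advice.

Review: Double counting, the familiar objection to ridgetop surveys, is handled by watching the valleys simultaneously.

I would give more thought to using size as a stand-in for age. Nearly grown individuals tend to be absorbed into the mature class, so anything expressed per mature individual is spread over too many heads.

This probably happens in bighorn, and I suspect it here, as small-horned yearlings of either sex could pass for ewes. Applying lambs per ewe only to adults would then understate the leopards' future food supply. You can check once you have consecutive, comparable surveys, when yearlings should roughly equal the preceding lambs times their survival. Persistent deficits would suggest mislabelling.

The proposal should not rely on the yearling category to keep the ewe count clean, as the leakage would be unmeasured and would change with each survey. Specify a pooled ratio, R, of lambs to ewes plus yearlings, whether male, female or unsexed. Specify also that female lambs equal 0.5 × R × (A + 2Y), for A adult and Y yearling females in the same autumn. State that the yearlings are not assumed to breed, and that they enter twice to rebuild the pooled denominator, on the assumption that rangers encounter one yearling male for each female.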